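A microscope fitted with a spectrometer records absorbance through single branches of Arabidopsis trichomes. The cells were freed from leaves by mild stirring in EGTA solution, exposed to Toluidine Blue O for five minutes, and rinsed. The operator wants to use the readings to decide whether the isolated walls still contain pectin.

Stain these cells for an hour or more in darkness before measuring. Absorbance reports bound dye, which requires both acidic sites and access to them. Roughly, A(t) = k × S × f(t), where k is an optical factor, S is site abundance, and f(t) is the fraction reached by time t. Low absorbance can thus mean low S or low f. Vortexed trichomes color within five minutes, probably because damage speeds access, but stirred ones lag. It follows that weak absorbance can suggest lost pectin only once longer staining no longer raises it.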